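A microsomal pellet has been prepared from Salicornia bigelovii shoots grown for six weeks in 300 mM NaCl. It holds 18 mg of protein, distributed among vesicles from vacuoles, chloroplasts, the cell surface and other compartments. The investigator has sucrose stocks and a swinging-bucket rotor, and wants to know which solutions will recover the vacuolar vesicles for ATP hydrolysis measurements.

A vesicle sinks until the surrounding liquid is as dense as it is. An interface therefore traps it only when

ρ(upper layer) < ρ(vesicle) < ρ(lower layer).

For w percent sucrose by weight at 20°C,

ρ ≈ 0.998 + 0.0038w + 0.000017w² g/mL.

The customary 22% cushion thus holds back vesicles lighter than 1.09 g/mL. Tonoplast from these shoots is estimated at 1.11–1.13 g/mL, equivalent to 26–31% sucrose, so most would pass through.

That estimate is inferred from fraction positions, so measure ρ(vesicle) yourself. A continuous gradient allows this because each membrane stops at its own density.

1. Spin microsomes on 20–45% sucrose at 100,000 × g for about 14 hours at 4°C.
2. Take twelve equal fractions, read w by refractometry and calculate ρ.
3. Blot each for V-ATPase to locate tonoplast, and for P-type H⁺-ATPase and PsbA to locate plasma membrane and thylakoids.

Now satisfy the inequality by choosing one layer just lighter than the tonoplast peak and another just denser. Harvest their interface. Keep the buffers unchanged, since preparation conditions can shift densities.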